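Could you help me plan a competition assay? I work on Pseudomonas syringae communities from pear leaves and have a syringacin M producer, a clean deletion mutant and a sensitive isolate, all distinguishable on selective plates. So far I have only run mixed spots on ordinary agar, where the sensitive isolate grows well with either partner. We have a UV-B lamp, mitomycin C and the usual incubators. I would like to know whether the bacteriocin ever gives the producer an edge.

The natural first attempt would be your lamp or the mitomycin C, but either could give you a false negative. SOS induction can raise transcription without producing suppression, probably because syringacin M has no known dedicated lysis gene and remains in the cell. Build your assay around drying the grown mixture, which liberates the protein, and reviving it afterwards.

1. Prepare washed overnight cultures at OD600 0.01. Combine the sensitive isolate with an equal volume of producer, and separately with mutant.
2. Overlay King's B plates with 0.5% agar containing 1 mM CaCl₂ to enhance activity. Add 6 mm filter paper discs and pipette 5 µL of mixture onto each.
3. Give the strains 16 hours together at 28°C.
4. Lift the discs into an empty, uncovered dish and seal it inside a container holding saturated MgCl₂, which gives about 33% relative humidity. Leave it for 4 hours at room temperature. This is the decisive treatment, so keep undried discs of both mixtures for comparison.
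5. Lay the discs on fresh calcium overlays without rinsing, which could remove the freed protein. Return them to 28°C until 48 hours from spotting. Do not skip this recovery, because it is when suppression appears.
6. Plate selectively for both strains. Do the same with spare discs immediately before and after step 4.

Your readout is log10(sensitive CFU with mutant / sensitive CFU with producer). Look for a value around zero without drying and above zero after the full cycle. The mutant separates bacteriocin action from ordinary drying damage.

Expect only about one producer cell in a hundred to survive, and change the drying time if you are far from that. Confirm that producer and mutant recover alike. If you see no suppression, use a tagged bacteriocin and immunoblot cell-free washes from dried and undried discs. That check matters because the evidence involves a single strain pair, and release has been shown only with plasmid-expressed protein.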